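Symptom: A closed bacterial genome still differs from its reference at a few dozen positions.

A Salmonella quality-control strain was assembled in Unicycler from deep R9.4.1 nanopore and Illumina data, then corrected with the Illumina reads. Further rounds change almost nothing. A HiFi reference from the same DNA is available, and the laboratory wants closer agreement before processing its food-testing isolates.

Likely cause: The remaining errors probably lie where short reads cannot resolve them, particularly in repeats. Long-read polishing can repair these sites, although it introduces many easily corrected homopolymer indels.

Remedy: Put medaka ahead of NextPolish, however accurate the draft already seems.

1. Return to the Unicycler assembly. A Flye assembly ends up similarly accurate after full polishing.
2. Optionally, run four rounds of Racon. The gain is tiny, and Racon should not follow medaka.
3. Run medaka once with the nanopore reads and the model for your basecaller. Errors may climb into the thousands. Keep going, and never release this version.
4. Run NextPolish on that output with the Illumina reads. One round often suffices, and four are preferable. Expect only a handful of errors to remain.

Four POLCA rounds are a comparable alternative. Avoid finishing with Pilon or especially ntEdit, which can leave you worse off than omitting medaka. There is no need to add Polypolish after NextPolish. For SNP work that ignores indels, expect less benefit and consider Polypolish or POLCA as the finisher instead.

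Verification: Prepare final assemblies with and without medaka. Mask HiFi reference regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Align each assembly with MUMmer, count substitutions and indels separately, and scale each count:

Estimated errors = counted errors × assembly length / aligned length.

Treat a difference of a few errors as a tie, because the reference is also imperfect. For isolates lacking a reference, review disagreements against both read sets, especially in repeats and homopolymers.

Limits: Shallow or patchy Illumina coverage can let medaka's errors through and cancel the gain. Support for this procedure is narrow, so verify it before extending it to other species, R10 reads or newer polisher versions.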